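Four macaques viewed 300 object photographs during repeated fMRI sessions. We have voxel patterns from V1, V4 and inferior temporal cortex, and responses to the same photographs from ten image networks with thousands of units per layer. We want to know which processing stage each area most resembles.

With thousands of units, a layer probably contains features the area lacks. Write its activity as [S, U], shared and unshared. Voxels follow Sw plus noise, so regression can downweight U. Representational similarity analysis builds distances from both parts, so U counts against the layer. Resampling monkeys leaves U untouched, and two different winners can therefore each replicate.

Hence, assign layers both ways. Across network-area pairs, correlate relative depths between metrics, then between independent data halves within each metric. Much higher within-metric agreement signals metric dependence, whose size needs measuring here. Claim only what both support, perhaps just the areas' order.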